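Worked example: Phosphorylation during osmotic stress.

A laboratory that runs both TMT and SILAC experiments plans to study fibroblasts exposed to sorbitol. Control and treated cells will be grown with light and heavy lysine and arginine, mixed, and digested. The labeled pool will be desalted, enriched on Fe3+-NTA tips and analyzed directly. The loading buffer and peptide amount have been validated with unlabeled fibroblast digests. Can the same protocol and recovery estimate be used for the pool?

Labeling before enrichment calls for a fresh recovery measurement when the label is a tandem mass tag. Phosphopeptides bearing TMT can pass through Fe3+-NTA and tend to pass through TiO2, even while eluate specificity and reporter ratios appear satisfactory. In such experiments, the analyst measures recovery with tagged material and, for losses on Fe3+-NTA, first tries a load in 0.5% acetic acid.

The pool in this example is labeled metabolically. SILAC replaces atoms within lysine and arginine with heavier isotopes and attaches no new chemical group. Heavy and light phosphopeptides consequently bind the resin as ordinary phosphopeptides do. No tagging reaction takes place, so there are also no leftover reagents, and the total load is the amount already validated. The laboratory's use of TMT in other projects has no bearing on these samples.

The unlabeled validation thus describes the material that will reach the tip. The laboratory should keep its established loading buffer, calculate input from its existing recovery estimate, and proceed with its normal quality checks.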